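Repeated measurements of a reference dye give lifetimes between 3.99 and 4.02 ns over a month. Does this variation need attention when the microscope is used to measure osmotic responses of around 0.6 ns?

No, that is good stability. The whole range is 0.03 ns, which is under 1% of the dye's lifetime and one twentieth of the osmotic response. Because the response is normally measured before and after treatment within one session, any day-to-day offset also largely cancels. Differences between cells and dishes will probably contribute more uncertainty.

Carry on measuring the reference each session with the same settings, temperature and similar count rate. Investigate only if the readings develop a steady trend or jump well outside this range, say by 0.1 ns, and in that case try fresh dye solution before adjusting the instrument.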